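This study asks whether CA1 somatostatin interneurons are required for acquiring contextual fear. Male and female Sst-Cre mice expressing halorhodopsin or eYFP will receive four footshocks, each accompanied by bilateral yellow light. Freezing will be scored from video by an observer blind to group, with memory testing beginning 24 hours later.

Low laser-off freezing will not establish failed acquisition, because retrieval may require renewed silencing. Before testing natural recall, we will run shock-free OFF-ON-OFF sessions (two, three and two minutes) at training light settings in novel and training contexts, in counterbalanced order. Somatostatin silencing can evoke freezing in novel contexts, whereas other manipulations may need the training context.

We will compare ON minus initial OFF percent freezing between groups. A reversible rise in either context, absent in eYFP mice and additional halorhodopsin mice shocked without light, will indicate stored fear. Published findings are mixed, so analysts must verify the effect here.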